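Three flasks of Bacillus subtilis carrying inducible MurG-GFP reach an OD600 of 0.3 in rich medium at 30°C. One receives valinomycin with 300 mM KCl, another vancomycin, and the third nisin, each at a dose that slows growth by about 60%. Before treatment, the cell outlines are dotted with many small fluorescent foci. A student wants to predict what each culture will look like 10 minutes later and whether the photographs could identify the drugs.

Derive the image from two things: what holds the protein on the membrane, and what happens to the domain it occupies.

1. MurG apparently binds without the membrane potential, so depolarization need not release it.
2. MurG follows fluid domains. Depolarization clusters MreB, which is thought to gather only some of them. Valinomycin therefore gives large foci plus surviving small ones, although the obvious guess is dispersal.
3. Vancomycin binds lipid II and probably draws it away from the remaining membrane. Large foci form and small ones vanish.
4. Nisin binds lipid II and also forms pores. Large foci come with cytosolic signal, probably through severe membrane disruption.

Since every branch ends in large foci, those cannot identify the drug. Score small foci and cytosolic fluorescence separately in phase-dense cells, and repeat at 30 minutes, expecting fewer small foci under valinomycin.

These explanations are inferred, and the patterns are qualitative. Check domain clustering with DiIC12, depolarization with DiSC3(5) and GFP-MinD, and wall synthesis by whether unclustered, membrane-bound GFP-MreB moves within 30 seconds.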